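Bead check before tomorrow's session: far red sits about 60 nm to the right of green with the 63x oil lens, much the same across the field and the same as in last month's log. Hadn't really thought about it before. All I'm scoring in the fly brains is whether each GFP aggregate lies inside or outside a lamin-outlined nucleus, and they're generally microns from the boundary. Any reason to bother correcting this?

No, I wouldn't correct it for this scoring. A 60 nm offset is well below the lens's lateral resolution of roughly 200 to 300 nm, and it cannot move an aggregate across a boundary microns away. A uniform shift that matches last month's log is an ordinary, stable registration offset, so note it and go ahead tomorrow.

Score from individual z slices or orthogonal views, since a projection can make an aggregate above a nucleus appear to be inside it. Mark the occasional one touching the lamin as ambiguous, using the same rule throughout. Correction would only become worthwhile if you later measured colocalization or distances within a few hundred nanometers of the envelope.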